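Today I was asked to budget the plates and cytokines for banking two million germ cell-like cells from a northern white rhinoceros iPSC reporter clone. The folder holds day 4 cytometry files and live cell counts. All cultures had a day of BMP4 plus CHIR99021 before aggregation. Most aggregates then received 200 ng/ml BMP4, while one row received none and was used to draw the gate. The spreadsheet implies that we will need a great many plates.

These percentages come from counting cells brighter than the BMP4-free row, which assumes that row is negative. After BMP4 and a WNT agonist, though, more BMP4 can inhibit induction, so that row might be our best producer.

Before budgeting, I will regate against undifferentiated and reporter-free cells. Support for zero is slim, so I will also run a fully replicated series from 0 to 200 ng/ml, leaving preinduction unchanged and verifying germ cell markers. At the best dose, wells needed = 2,000,000 ÷ (positive fraction × live cells per aggregate), plus an allowance for sorting losses.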